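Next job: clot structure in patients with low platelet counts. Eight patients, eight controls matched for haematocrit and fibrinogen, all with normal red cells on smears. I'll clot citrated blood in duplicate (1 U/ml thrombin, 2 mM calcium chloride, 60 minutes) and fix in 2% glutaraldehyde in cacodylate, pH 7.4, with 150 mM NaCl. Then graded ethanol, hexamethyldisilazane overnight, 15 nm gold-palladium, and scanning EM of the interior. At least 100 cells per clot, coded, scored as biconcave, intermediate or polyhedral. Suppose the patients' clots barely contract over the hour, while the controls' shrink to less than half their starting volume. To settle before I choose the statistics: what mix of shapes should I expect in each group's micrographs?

Red cells become polyhedral when platelets pull on fibrin and pack them together. With haematocrit and fibrinogen matched and the cells normal, that compression is the main difference between your groups. At a haematocrit of roughly 40%, shrinking below half the starting volume leaves little space between retained cells, whereas an uncontracted clot remains more than half serum.

Could dehydration and drying create the same facets? Shrinkage needn't cancel between groups, because a loose clot can collapse more than a dense one. However, glutaraldehyde has already cross-linked the cells, so they get smaller while largely keeping their shape. To erase the contrast, drying would have to remould most of these stiffened discs into interlocking polyhedra, which is implausible. Fixative reaches the dense control cores more slowly, but their cells stay confined while they wait.

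The loose patient clots may also shed more cells during washing. That would preferentially remove free discs and slightly narrow the difference, but it could hardly leave a polyhedral majority where few polyhedra had formed.

Expect mostly polyhedral cells in the control interiors, with a substantial minority of intermediates and few biconcave discs. The patients' clots should show mostly biconcave cells, some intermediates and few polyhedra, in an open fibrin mesh. Sample at comparable depths, since control clots are less uniformly polyhedral towards the edge. For the statistics, plan for a large shift across three ordered categories, with some counts near zero and cells nested within clots and donors.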